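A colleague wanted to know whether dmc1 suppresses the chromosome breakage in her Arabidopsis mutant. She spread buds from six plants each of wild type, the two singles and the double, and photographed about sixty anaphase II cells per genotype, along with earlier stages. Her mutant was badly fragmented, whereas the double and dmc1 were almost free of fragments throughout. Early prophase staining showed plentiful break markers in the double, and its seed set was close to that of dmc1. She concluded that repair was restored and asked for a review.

Images like these come from meiocytes that cut their own DNA in prophase and then carry on dividing whether or not the cuts are mended. Unrepaired pieces become visible when they move apart. Without DMC1, Arabidopsis normally repairs the breaks but fails to link homologues, which leaves ten univalents.

Such images can mislead when the verdict rests on meiosis I or metaphase II. Sisters are still joined then, and cohesion probably holds broken pieces in place. Her sixty cells per genotype were at anaphase II, when sisters have separated. That concealment no longer applies, and she can read the counts at face value.

The ordinary analysis can go ahead as follows.

1. Use the anaphase II photographs as the main data set. Sixty cells across six plants is an adequate sample for each genotype.
2. Enter fragment numbers, bridges and a severity grade for all four genotypes, so that the table shows how much damage each cell carries.
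3. Present metaphase I and anaphase I in their own columns, noting univalents, tangles, bridges and fragments. Unequal groups of whole chromosomes reflect random segregation and should not be entered as breaks.
4. Divide fragmented cells by scored cells within each plant and stage, and compare the double with each single using the six plants as replicates. Her double stays with dmc1 in both divisions.
5. Report seeds per silique beside the cytology. Low fertility resembling dmc1 is what full rescue predicts, because the univalents still segregate at random.
6. Include the prophase staining, which argues against the chromosomes being whole merely because they were never cut.

Her conclusion stands, and she needs no further spreads to support it. If she later wants to establish that the rescue works through recombination, she could remove RAD51 or XRCC3 from the double mutant and look for the return of severe damage.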